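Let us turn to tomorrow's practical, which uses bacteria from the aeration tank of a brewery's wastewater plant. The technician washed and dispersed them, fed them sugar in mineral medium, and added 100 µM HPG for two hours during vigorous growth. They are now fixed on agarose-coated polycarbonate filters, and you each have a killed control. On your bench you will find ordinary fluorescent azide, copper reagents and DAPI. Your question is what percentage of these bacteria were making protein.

A hasty verdict that these filters must undercount would have you discarding good samples. That worry belongs to barely labelled cells, such as deep-sea bacteria given nanomolar HPG. For those, you click with picolyl azide, embed later and move the cells onto gelatine to lift them clear of background.

Ours grew vigorously in 100 µM HPG, so they should easily outshine both agarose and membrane. Go ahead with ordinary azide, wash, and image on the filter. Set your cutoff from the killed control, then report green DAPI-stained cells as a percentage of all DAPI-stained cells.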